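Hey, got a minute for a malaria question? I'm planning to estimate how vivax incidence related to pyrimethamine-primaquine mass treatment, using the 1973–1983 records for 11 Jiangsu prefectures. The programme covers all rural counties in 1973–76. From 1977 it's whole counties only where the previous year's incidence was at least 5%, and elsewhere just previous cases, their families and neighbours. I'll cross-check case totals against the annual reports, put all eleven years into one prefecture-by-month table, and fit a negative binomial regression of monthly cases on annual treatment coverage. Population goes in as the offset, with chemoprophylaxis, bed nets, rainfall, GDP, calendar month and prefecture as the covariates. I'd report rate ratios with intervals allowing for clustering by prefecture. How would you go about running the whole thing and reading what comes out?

I'd fit 1973–76 and 1977–83 separately, or give each period its own baseline and coverage slope, and I wouldn't read the pooled rate ratio as a treatment effect.

The trouble is that coverage changes meaning in 1977. Before then, treatment goes out regardless of local incidence. Afterwards, a bad year triggers high coverage, and because incidence persists, heavily treated prefecture-years can have more malaria even if the drugs work. Any background decline also pairs the later, lower coverage with fewer cases. Both push the ratio upwards, possibly above one, and prefecture and calendar-month terms remove neither.

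After checking totals, plot incidence and coverage by prefecture, then fit your model by period with a year trend. Report ratios per ten percentage points of coverage, using small-sample-corrected intervals because you have only 11 clusters. For the later years, also try adjusting for previous-year incidence, though prefecture totals only partly capture county selection. An early ratio below one would be consistent with benefit, while a later ratio above one could simply reflect targeting.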